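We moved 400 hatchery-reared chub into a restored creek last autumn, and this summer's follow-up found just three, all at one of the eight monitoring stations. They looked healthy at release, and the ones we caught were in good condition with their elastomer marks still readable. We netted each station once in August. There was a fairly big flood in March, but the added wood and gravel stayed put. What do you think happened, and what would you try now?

My best bet is that most died or moved downstream over winter, helped along by the March flood. Hatchery fish are often poor at avoiding predators and finding refuge, and the wood staying put doesn't mean they had slack water. However, one netting at eight stations could easily miss most survivors, especially with a short seine, so three caught doesn't mean three left. Their condition suggests the creek can support them, at least at that station.

Before restocking, survey two or three times at low flow, by electrofishing or snorkelling. In a wadeable warmwater creek, snorkelling tends to detect chub better than a short seine, even with only about 1 m of underwater visibility. Snorkel before any netting, then catch some to check marks. Start where you caught them, then cover pools between stations, tributary mouths and a few kilometres downstream. Repeated passes between block nets will show how much your netting misses. Look for unmarked young too, which could mean they have bred.

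Plenty of fish within the reach would mean the monitoring needs a better method or more effort. Fish mainly downstream would point to dispersal or washout, so add backwaters and check for barriers to their return. Few anywhere would suggest mortality, though it won't reveal the cause.

For another release, I'd stock in late spring after high flows, into habitat like the successful station, with a few days in instream pens first. Mark batches differently and resurvey after a week, a month and the first flood to learn when losses occur. If they vanish quickly again, consider moving wild fish instead.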